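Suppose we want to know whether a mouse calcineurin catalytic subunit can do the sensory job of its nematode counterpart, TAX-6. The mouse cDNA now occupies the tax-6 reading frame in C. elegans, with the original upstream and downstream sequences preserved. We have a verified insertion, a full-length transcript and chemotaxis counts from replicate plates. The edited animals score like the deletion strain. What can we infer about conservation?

Start from the measurement. With A animals at the attractant and B at the control, each plate gives (A−B)/(A+B). Restoring that index requires a protein that both works in worms and is sufficiently abundant.

Sequencing verifies the template, and RT-PCR verifies transcription. Neither measures protein. An incompatible protein and a compatible but scarce one therefore predict identical data. Keeping the native promoter and 3′ UTR does not remove this ambiguity, so a protein able to substitute at single copy can still score as null.

It follows that we must vary expression while holding the protein constant. Overexpress the cDNA from an array in the relevant neurons, where rescue would implicate the knock-in's design.

To regain single-copy dosage, borrow what works for human PTEN at daf-18: native promoter, GFP::T2A, coding sequence with stop codon, unc-54 3′ UTR, then the retained selection cassette. These features have not been separated, so transfer them together. Because protein shortage is unproven and one gene sets no general rule, verify rescue against same-day wild type and matched null plates.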